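A well of plant cells receives solvent alone, while its neighbour receives estradiol to turn on a growth-promoting gene. Both may form similar numbers of cell clumps, because the gene's background expression is already enough to help. The gene then looks useless. In general, removing a restraint reveals little if the restrained thing was working all along.

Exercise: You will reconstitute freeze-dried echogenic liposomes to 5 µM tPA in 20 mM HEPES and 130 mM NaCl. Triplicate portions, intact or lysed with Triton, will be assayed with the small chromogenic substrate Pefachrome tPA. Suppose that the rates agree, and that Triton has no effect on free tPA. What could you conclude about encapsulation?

Solution: You could conclude very little. The intact portion corresponds to the solvent well, and lysis to induction. Enclosed tPA can cleave small substrates in these liposomes, so answering "none is enclosed" could overlook a real pool. This behaviour varies among laboratories and needs testing in your material.

Repeat both treatments with a two- to fourfold molar excess of PAI-1, an inhibitory protein that reaches only exposed tPA. Allow five minutes for 0.5% Triton, then five for inhibitor. Free tPA should be almost fully inhibited, and lysed samples should retain only a few percent. Any clearly greater activity in intact samples, though it looks like a failed control, is the enclosed pool. Express it as a percentage of the uninhibited intact rate, and report the lysed background beside it.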